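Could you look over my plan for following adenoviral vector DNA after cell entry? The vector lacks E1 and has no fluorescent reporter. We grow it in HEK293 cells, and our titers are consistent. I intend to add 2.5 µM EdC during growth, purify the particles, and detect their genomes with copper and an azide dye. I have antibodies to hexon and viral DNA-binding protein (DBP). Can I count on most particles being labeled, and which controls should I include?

I would expect almost none to be labeled. EdC works in A549 cells, but in HEK293 and HER911 cells it gives no useful labeling of viral DNA, however good the titer. Opening capsids or adjusting the copper cannot recover a label that never went in.

Change both reagents. Use 5-vinyl-2′-deoxyuridine (VdU) as the nucleoside and acridine orange–6-methyl-tetrazine (AO-6MT) as the probe. AO-6MT needs no copper and reacts much faster because it intercalates into DNA. An ordinary tetrazine dye is likely to show nothing.

1. Start with coverslips of your own HEK293 cells. Give a range of VdU concentrations up to 50 µM between 16 and 20 hours after infection, leaving one infected coverslip without VdU.
2. Treat them with 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10 minutes, and 0.5% Triton X-100 for 5 minutes.
3. Stain DBP with a red or far-red secondary, since acridine orange occupies the green channel.
4. Add fresh 50 µM AO-6MT in PBS for 4 hours at 37°C, then wash and image. Proceed only if the DBP compartments are brighter than those without VdU.
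5. For particles, keep VdU present from 4 hours after infection through harvest, because DNA made late is preferentially packaged. Grow an unlabeled batch alongside and compare infectious yields.
6. Bind both purified batches to polylysine coverslips, fix, quench, immunostain hexon, and apply AO-6MT as above. You do not need to heat the capsids open.
7. Set a threshold on the unlabeled batch, then divide the number of AO-6MT-positive hexon spots by the total number of hexon spots. Use this measured fraction when interpreting your counts.

For the entry experiment, fix a separate sample at each time point. Prolonged exposure to the probe stalls replication in living VdU-labeled cells.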